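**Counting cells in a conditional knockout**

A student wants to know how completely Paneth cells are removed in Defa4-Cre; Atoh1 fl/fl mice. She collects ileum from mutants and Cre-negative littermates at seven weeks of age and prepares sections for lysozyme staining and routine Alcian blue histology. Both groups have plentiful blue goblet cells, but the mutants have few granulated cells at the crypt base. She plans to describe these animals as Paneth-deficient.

The description of a constitutive Cre model has to fit the age at which it is used. In this cross, mice of roughly six months or older can lack goblet and enteroendocrine cells as well as Paneth cells in the small intestine, although the colon is spared. The evidence for that progression is limited and its onset is unknown, but it would prevent a Paneth-specific reading of an aged cohort.

These mice are seven weeks old. That is within the period when the cross serves as a Paneth ablation model, and their goblet cells are present as expected. The student can proceed with the ordinary analysis.

She should code the slides, choose well-oriented crypts from the same ileal segment, and count lysozyme-positive cells per crypt. She should then average within each mouse, because the animal is the unit of replication, and calculate:

Percent depletion = 100 × (1 − mutant mean / control mean).

If the counts confirm the loss, "Paneth-deficient" is the right description. She reports the depletion together with the age and segment examined.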